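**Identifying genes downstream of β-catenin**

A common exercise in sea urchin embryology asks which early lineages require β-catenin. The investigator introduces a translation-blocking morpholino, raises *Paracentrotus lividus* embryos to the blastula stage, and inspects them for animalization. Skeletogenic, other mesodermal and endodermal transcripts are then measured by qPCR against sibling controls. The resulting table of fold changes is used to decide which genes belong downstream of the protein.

Deliver the morpholino to unfertilized eggs, and compare these with siblings blocked after fertilization. Sperm entry triggers rapid β-catenin synthesis, and protein completed before the block remains available. Some 20 minutes of synthesis can bring *alx1*, *tbr*, *dri*, *foxO* and *sm50* to within twofold of normal, whereas a block established beforehand abolishes skeletogenic expression. Both schedules animalize the embryo. Zygote injection alone can thus yield a convincing phenotype and a false verdict of independence.

Sample near 10 hours for activation and 15 hours for maintenance. Include *gcm* and *foxA*, whose lineages need hours of synthesis, to verify that the later block worked. Add in situ hybridization, since normal transcript totals may hide misplaced cells. Score a gene lost only with the earlier block as dependent, with brief production sufficient.

The interval is approximate. It rests on few replicates using light-activated morpholino, so confirm it with your own injections and culture temperature. It describes how long protein must be made, and it does not apply to reagents that sequester or destroy existing protein.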